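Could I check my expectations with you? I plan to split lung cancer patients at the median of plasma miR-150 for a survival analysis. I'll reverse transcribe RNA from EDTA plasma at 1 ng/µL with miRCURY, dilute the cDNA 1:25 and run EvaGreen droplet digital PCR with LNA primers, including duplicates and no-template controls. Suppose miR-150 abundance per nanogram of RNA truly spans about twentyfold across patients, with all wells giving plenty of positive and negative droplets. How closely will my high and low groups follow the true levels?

I'll follow the miR-150 from the plasma onward. It starts in vesicles, protein complexes and any residual blood cells, which all contribute to the abundance you have stipulated. Extraction leaves some RNA behind but removes EDTA and most inhibitors, and similar recovery across samples preserves their order.

Setting the input to 1 ng/µL is the loosest step, because dilute plasma RNA is hard to quantify. Errors of several-fold would scramble the groups, whereas roughly 20–30%, plausible with a suitably sensitive assay, is small against a twentyfold span.

Next, polyadenylation and reverse transcription convert only some molecules to cDNA, but the target is the same in everyone, so that fraction should be similar. The 1:25 dilution scales all samples equally. Some reaction volume never becomes readable droplets, which leaves the concentration unchanged, and Poisson correction accounts for molecules sharing a droplet. With plenty of positives and negatives, counting error should be roughly 10% or less, and the no-template controls will reveal appreciable EvaGreen background.

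Could another platform rank patients differently? It might detect length variants differently or give different absolute counts, but a common efficiency factor cannot change ranks. Substantial reordering would need large patient-specific biases, which I have no reason to expect.

I therefore expect your groups to follow the true levels closely. As a rough estimate, about nine in ten patients will land on the correct side, with swaps concentrated among those near the median.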